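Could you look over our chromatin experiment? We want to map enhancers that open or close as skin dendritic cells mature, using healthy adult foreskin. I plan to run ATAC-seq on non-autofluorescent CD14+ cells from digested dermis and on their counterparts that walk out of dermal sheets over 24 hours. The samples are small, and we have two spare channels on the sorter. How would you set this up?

Give one spare channel to CD1c, and sort CD14+CD1c+ cells from both preparations. In healthy dermis, these dendritic cells account for nearly all CD14+ walkouts, while CD1c− macrophages remain behind. With your present gate, macrophage enhancers would seem to close simply because those cells are missing from the second sample. Draw each boundary from its own fluorescence-minus-one control, include dim cells, and pilot the yield, since double positives are scarce. Experience differs among groups, so digest some used sheets to verify that your tissue retains the CD1c− population.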